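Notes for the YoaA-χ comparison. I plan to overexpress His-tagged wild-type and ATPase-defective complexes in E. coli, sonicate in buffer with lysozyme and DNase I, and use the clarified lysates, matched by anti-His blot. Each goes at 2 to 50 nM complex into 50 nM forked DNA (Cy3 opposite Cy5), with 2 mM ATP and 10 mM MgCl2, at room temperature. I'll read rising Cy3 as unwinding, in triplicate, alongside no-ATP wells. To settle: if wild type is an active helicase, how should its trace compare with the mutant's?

The obvious expectation is that wild type gives an ATP-dependent Cy3 rise that speeds up with concentration, while the mutant stays near baseline.

But cutting the DNA also separates Cy3 from Cy5, and I am adding DNase I at lysis with no step to remove it. Clarification leaves it in the supernatant with the E. coli nucleases, and 10 mM MgCl2 supports their activity. Assuming roughly 10 µg/mL at lysis, even a hundredfold dilution leaves about 3 nM DNase I against 50 nM substrate. Matching by anti-His blot does not match nuclease, since the poorer expresser contributes more lysate. No-ATP wells would expose the cleavage, but subtracting them cannot restore lost substrate or correct for ATP-dependent host helicases and nucleases.

So both traces will probably rise, with or without ATP, and any difference cannot be assigned to YoaA. I will omit DNase I, purify both complexes by nickel affinity and a further column, and confirm on a denaturing gel that the strands stay full length. Only then should an active wild type stand clear of a flat mutant.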